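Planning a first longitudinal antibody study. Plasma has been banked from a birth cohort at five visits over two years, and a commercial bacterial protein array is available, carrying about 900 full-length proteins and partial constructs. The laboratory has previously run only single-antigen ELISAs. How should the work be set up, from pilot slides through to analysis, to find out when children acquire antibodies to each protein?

I would run a small pilot, fix the protocol, then assay each child's five visits together. The main complication is maternal IgG, which fades over roughly six to twelve months, so acquisition usually appears as a rise after a trough.

1. Check the materials. Confirm scanner compatibility, obtain the construct map and aliquot the plasma. Make a positive reference pool large enough for the whole study. If you lack a scanner, the vendor's assay service is often the better route.

2. Pilot about six children across all visits. Try 1:100, 1:300 and 1:1,000 on a subset, with secondary-only blanks and repeats on another day. For proteins expressed in E. coli systems, preabsorb plasma with E. coli lysate. Choose one dilution and scan setting that show weak responses with little saturation, aiming for replicate CVs below 20%.

3. Run the cohort. Randomise children across batches and visits across pads, use one slide and secondary lot, and include the pool in every batch, ideally on every slide. Add cord or maternal plasma if available. Never let pads dry between steps.

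4. Process the images. Inspect the grids, flag damaged spots, take log2 median intensities and subtract each sample's log2 negative control median. Use the pool to check drift. Avoid quantile normalisation, which would erase real increases with age.

5. Define acquisition beforehand. A reasonable rule is a signal above the negative control mean plus three standard deviations, and at least twice the child's previous lowest value. Analyse fragments separately before summarising by protein, and remember that a negative may reflect poor folding.

6. Estimate timing. Acquisition falls between visits, so use interval-censored survival curves, with children who never convert censored at their last visit. Control the false discovery rate across proteins. Mixed models suit antibody levels over time, but first plot each protein's fragments against age to check that they move together. If one stays high and flat, possibly saturated, scoring by the brightest hides changes in the rest. In that case, average all their log signals, including the bright one, which may be a real early response.

7. Validate five to ten antigens with your ELISAs. Where maternal IgG obscures early responses, add IgA, which does not appreciably cross the placenta.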